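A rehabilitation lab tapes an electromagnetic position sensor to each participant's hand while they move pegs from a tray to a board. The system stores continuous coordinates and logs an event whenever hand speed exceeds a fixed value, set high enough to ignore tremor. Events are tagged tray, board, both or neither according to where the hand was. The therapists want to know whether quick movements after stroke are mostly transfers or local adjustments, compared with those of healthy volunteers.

Let a transfer leave the tray at time a and reach the board at time b. Speed exceeds the threshold only from s to e. The event is tagged "both" only if s ≤ a and e ≥ b, meaning that the hand is fast both when leaving and when arriving.

A careful hand brakes early, so e < b, and a completed transfer can look like an adjustment at the tray. Groups that brake differently will therefore get different tags for identical routes.

Widening the interval to [s − w, e + w] recovers both ends whenever

w ≥ max(s − a, b − e).

Start with w = 1 s, retag every event from the widened coordinates, and compare groups under both taggings with a multinomial model that includes participant effects. Take speed and duration from the original events.

The right w for this task is not established. Check when event-aligned speed settles, then halve and double your choice. Too large a value captures the next reach, so flag overlapping events and compare against equally long event-free windows matched for person and starting location.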